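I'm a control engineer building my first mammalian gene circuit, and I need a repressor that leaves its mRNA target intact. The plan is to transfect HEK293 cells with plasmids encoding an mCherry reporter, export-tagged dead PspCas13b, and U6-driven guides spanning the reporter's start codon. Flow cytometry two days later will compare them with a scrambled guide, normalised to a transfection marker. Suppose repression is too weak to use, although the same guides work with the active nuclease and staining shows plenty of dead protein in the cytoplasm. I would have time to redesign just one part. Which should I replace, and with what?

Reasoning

For mCherry to fall without cleavage, a protein loaded with guide must occupy most reporter transcripts in the cytoplasm and keep obstructing initiation. The active nuclease shows that the guides are made and can find an accessible target, so changing the spacers looks unpromising. Staining makes a shortage of cytoplasmic protein unlikely too.

However, neither observation tells me how much of that protein carries a guide. A nuclease needs only a transient encounter to destroy a message permanently, so a small loaded pool can give good knockdown. A steric repressor needs sustained occupancy, and plasmid expression supplies a great many transcripts to cover.

Where are the guides, then? U6 transcripts of this kind tend to remain in the nucleus, while the export tag keeps the protein mostly outside it. The two parts could each be abundant and still rarely meet. Enough complex might form for cleavage to work, while most of the stained dead protein sits empty. Neither the scrambled guide nor the transfection marker would expose that.

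The main alternative is that loaded complexes bind well but scanning ribosomes displace them, which would argue for fusing on a translational repressor such as 4EHP. That is plausible, but the guides already cover the start codon, a favourable place for obstruction, and a fusion would still depend on guide loading. Recruiting silencing machinery can also promote mRNA decay, depending on the domain. Moving the protein into the nucleus might improve loading, but would take it away from translation.

I would replace the U6 guide cassette with a U1 snRNA-style polymerase II cassette, including its matching 3′ box, so that the same guides are capped and exported to the cytoplasm. I am moderately confident that guide location is the limiting factor. When testing the redesign, I would measure reporter mRNA alongside fluorescence to confirm that the stronger repression leaves the message intact.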